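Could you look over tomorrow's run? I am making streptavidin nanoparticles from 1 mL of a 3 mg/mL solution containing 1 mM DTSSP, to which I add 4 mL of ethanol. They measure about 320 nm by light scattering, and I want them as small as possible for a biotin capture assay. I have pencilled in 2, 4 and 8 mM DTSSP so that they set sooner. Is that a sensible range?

Go to zero during the ethanol addition. DTSSP present while particles form can increase their diameter with dose, probably by bridging clusters.

Desolvate the streptavidin alone, pellet at 15,000 × g for 15 minutes, and sonicate into 1 mL of amine-free buffer. Then crosslink with 5 mM DTSSP for one hour at 4 °C, quench with 30 mM Tris, pH 7.4, for 15 minutes, and wash.

The trend may not hold for every protein, so compare size and recovery against your current recipe. If the unfixed cores dissolve, use the lowest early dose that saves them.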